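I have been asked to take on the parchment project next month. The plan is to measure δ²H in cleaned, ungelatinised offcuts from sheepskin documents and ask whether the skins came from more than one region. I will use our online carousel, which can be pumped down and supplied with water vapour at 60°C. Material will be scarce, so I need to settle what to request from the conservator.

I should request enough for two 0.3–0.4 mg aliquots per document, so that each gets its own measured exchangeable fraction. Assuming the customary 17–25% would save parchment but could cost tens of per mil in accuracy. Gelatinised bone collagen from hyperarid sites gives only about 6% after two hours at 60°C in an evacuated online system. Not all labs find the same, and parchment is a different material, so I can't adopt that number either.

I'll start with those settings, give one aliquot −250‰ water and the other +830‰, remove the vapour and analyse without air contact. Then f is the difference between aliquots divided by 1080α, where α is my stated fractionation factor. The corrected value is (δtotal − f × δex) / (1 − f), with δex = α(δwater + 1000) − 1000.

Two larger offcuts will supply replicates at both two hours and a longer time, dried identically. If f rises, I'll first try extending equilibration for samples and standards until it plateaus. Otherwise, I'll keep two hours and apply each document's own f.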